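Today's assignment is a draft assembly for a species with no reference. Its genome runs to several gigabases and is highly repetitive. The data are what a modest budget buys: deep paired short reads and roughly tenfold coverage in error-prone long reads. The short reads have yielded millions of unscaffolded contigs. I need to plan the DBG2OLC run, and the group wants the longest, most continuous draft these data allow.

The usual move is to supply every contig so that nothing is lost, but this misreads their role. They are landmarks for matching long reads to one another, and misleading landmarks can cost both continuity and length. Very deep contigs tend to be merged repeat copies, very shallow ones tend to be mistakes, and scraps identify little. Sequence I withhold remains available in the long reads.

My first task is therefore a scatter plot of depth versus length. The long contigs will show me the single-copy band, which I cannot take from nominal coverage. I will retain only contigs above about 300 bp and within half to 1.5 times its centre. If the sample is heterozygous, I will try a lower floor too, because half-depth contigs may be real. I should not back off just because most of the file disappears.

No typical gain has been established, so I need an otherwise identical unfiltered run, with `LD 0` for each contig set. I will judge N50 alongside total length, backed by BUSCO recovery and read pairing.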